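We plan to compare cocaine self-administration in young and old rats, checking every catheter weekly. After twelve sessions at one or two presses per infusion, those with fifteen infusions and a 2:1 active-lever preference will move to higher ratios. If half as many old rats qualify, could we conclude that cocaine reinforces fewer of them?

Blocked catheters are the obvious worry, but your weekly checks will identify those. I would question judging both ages on one early date, since a slower process resembles a missing one until it has had time. Aged rat brain slices can seem poor at weakening their synapses four hours after cutting, yet nearly match younger ones two hours later.

Your session twelve could likewise overstate an age deficit. With nicotine, some rats discriminate only during escalation, probably because cheap infusions reward careless pressing. For cocaine and ageing, this needs checking before you conclude anything.

Run concurrent saline controls at each age, and use the upper 95% confidence limit of their mean instead of fifteen infusions. Advance rats above that limit even without a lever preference. Count them as late acquirers if they reach 2:1 in a prespecified window, and see whether the age gap survives their inclusion.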